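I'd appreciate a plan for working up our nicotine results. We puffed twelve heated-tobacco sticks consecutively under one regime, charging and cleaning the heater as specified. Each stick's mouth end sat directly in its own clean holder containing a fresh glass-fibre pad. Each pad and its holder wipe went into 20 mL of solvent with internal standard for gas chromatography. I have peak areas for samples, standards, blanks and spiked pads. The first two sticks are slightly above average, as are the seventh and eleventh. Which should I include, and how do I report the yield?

Include all twelve and take the ordinary mean, provided your routine quality checks pass.

Stick order matters when successive aerosols travel through shared tubing and a filter to an online analyser. Condensate can accumulate there and absorb nicotine, making later sticks read low and late. Your sticks each discharged directly onto a new pad, and you extracted the deposit itself, including what was on the holder. There was no shared sampling path, so you have no reason to favour the early sticks.

1. Fit the calibration. Plot the ratio of nicotine area to internal-standard area against standard concentration, and confirm that the residuals and check standards meet your normal limits.

2. Inspect the controls. Blanks should show negligible nicotine, and recovery from the spiked pads should lie within your method's acceptance range.

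3. Convert each sample's area ratio to a concentration. Confirm that it falls within the calibrated range, and reanalyse any that does not according to your usual procedure.

4. Calculate each yield. With concentrations in mg/mL, the yield in milligrams per stick is (sample concentration − blank concentration) × 20 mL. Apply any further dilution factor. Each pad represents one stick, so no division is needed.

5. Review the run records. Exclude a result only for a documented fault, such as a leak, a damaged pad or an interrupted heating cycle. Slightly high values scattered through the sequence are consistent with ordinary variation between sticks.

6. Calculate the mean and sample standard deviation, s. For twelve results, the 95% confidence interval is the mean ± 2.20 × s/√12.

7. Report those figures with the number of sticks, product batch, device, puffing regime and spike recovery. State that the interval describes this session and does not cover variation between days or devices.

You can complete all of this with the data you already have.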